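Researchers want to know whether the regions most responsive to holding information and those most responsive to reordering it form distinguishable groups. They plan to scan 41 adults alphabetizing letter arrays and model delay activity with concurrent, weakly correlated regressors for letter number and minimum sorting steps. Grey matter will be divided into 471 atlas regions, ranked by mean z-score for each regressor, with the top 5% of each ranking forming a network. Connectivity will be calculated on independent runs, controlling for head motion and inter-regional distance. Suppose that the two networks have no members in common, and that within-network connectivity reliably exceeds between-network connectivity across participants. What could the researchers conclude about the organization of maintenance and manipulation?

When both regressors enter one model, each captures activity associated with its own demand while the other is held constant. Letter number indexes maintenance, and sorting steps index manipulation. Taking the top 5% selects about 24 regions for each, and connectivity then tests whether those sets behave as groups.

The lack of overlap is weak evidence alone, because two random sets of that size would share only about one region on average. The connectivity result is much stronger, as arbitrary sets would have no reason to couple more tightly internally. It comes from independent runs, so selection noise cannot produce it, and both motion and proximity have been controlled.

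The researchers could therefore conclude that the regions most responsive to maintenance and those most responsive to manipulation form distinguishable functional networks in this task, each more strongly coupled within itself than with the other. This describes relative specialization, and it is compatible with regions responding somewhat to both demands and with the two networks cooperating.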